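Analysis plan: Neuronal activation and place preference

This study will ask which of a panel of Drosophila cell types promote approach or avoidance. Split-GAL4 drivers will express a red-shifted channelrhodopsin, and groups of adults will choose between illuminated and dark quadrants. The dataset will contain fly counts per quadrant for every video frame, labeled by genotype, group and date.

Each group's preference index will be (lit − dark) / total flies. The primary outcome will be each line's mean minus that of interleaved, identically treated empty split-GAL4 controls carrying the same effector. Neither zero nor empty conventional GAL4 will serve as the reference, because split controls can consistently prefer red light when conventional controls do not. Since evidence for this is limited, we will measure the offset locally. Differences that remain reliably negative after multiplicity correction will count as relative avoidance, including for lines whose own index is zero.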